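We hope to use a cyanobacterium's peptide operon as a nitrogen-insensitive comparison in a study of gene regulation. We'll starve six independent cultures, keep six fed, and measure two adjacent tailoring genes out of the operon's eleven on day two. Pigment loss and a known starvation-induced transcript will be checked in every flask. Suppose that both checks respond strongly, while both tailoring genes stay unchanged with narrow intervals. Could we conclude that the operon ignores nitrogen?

Most readers of a null would wonder whether the cells were really starved, and your two checks would answer them.

The weak step is extending an absence of change from a small sample of parts to the whole. Narrow intervals say how well you measured those parts, and leave open whether they are typical. RNA levels can vary independently along an operon, for reasons that may include internal initiation, early termination and selective degradation.

Your two genes share a role and a location, and you'd see them on one day. In a cyanobacterium without nitrogen, some cluster genes can appear unmoved while backbone genes decline, others increase and the cells hold markedly less product. Nobody can yet say how widespread that is. You could, however, be building your study around an "insensitive" operon that responds in both directions.

You could conclude only that those two named genes showed no meaningful change on day two. Co-transcription doesn't carry that null over to the other nine.

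Save enough cDNA to assay all eleven individually. Add samples at the same hour on the surrounding days, and ideally after refeeding, since genes can respond on different days. Measure peptide per cell throughout. Decide beforehand what size of change would spoil your comparison, and adopt the operon only if every gene's interval excludes that change across the time course.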